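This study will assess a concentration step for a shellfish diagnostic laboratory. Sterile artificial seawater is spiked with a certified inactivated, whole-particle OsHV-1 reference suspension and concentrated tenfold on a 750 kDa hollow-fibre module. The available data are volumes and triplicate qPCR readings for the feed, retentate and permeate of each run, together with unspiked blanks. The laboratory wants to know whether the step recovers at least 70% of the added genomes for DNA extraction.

The analysis will use an ordinary genome mass balance. Passage of a few percent through a 750 kDa membrane becomes serious when the feed holds live virus and the permeate must be harmless, since the remainder can still kill injected oysters. Here the only virus is inactivated reference material and the endpoint is DNA recovery. A 5% passage would simply cost 5% of the yield, so no survival assay is needed.

1. We will check blanks, standard curves and inhibition controls, then average the technical replicates.
2. We will multiply each concentration by its fraction's volume to obtain total genomes.
3. Recovery will be calculated as 100 × retentate genomes/feed genomes.
4. Permeate loss will be calculated in the same way, and any remaining shortfall will be reported as unaccounted material.
5. We will report mean recovery with a 95% confidence interval, treating each filtration run as one replicate.

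The 750 kDa module will be accepted if the lower confidence limit is at least 70%.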